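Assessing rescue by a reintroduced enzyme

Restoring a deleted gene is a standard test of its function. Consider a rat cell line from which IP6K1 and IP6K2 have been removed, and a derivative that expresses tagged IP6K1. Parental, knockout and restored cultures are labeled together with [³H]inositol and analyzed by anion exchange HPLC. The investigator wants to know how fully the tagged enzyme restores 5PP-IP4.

Rescue must be measured upward from the knockout signal. Losing every IP6K can remove most of the peak at the 5PP-IP4 position in untreated cells, but a co-eluting remnant of unknown identity stays behind. A simple restored-to-parental ratio would therefore credit even an inactive construct with some rescue.

Begin by verifying that the knockout has no detectable IP6K3, IP7 or IP8. Run standards for 5PP-IP4 and the earlier-eluting I(2,3,4,5,6)P5, which is inseparable from I(1,2,4,5,6)P5. Sample finely and keep the two integrals apart. The earlier peak can swell after knockout, so combining them shrinks the very difference that rescue should reverse.

Express the later peak relative to lipid counts and then to the parental value. If the knockout gives R and the restored line gives S, fractional rescue equals (S − R)/(1 − R). Obtain at least three independent estimates.

The formula treats the remnant as constant, which is unproven. The underlying pattern also comes from a single pyrophosphate-rich human line, so check that 1 − R clearly exceeds replicate scatter in the rat cells.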